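Host-read subtraction is meant to isolate bacterial sequences from a mostly mammalian sample. Everything matching the host is discarded, and the rest is called bacterial. But host repeats slip through, so the remainder promises more bacterial coverage than it holds.

Heating polymer-coated silver nanoparticles is meant to leave pure metal for weighing. But borate salt carried over from synthesis doesn't burn away, and inflates the weight. Both methods remove one thing and assume that only the target is left.

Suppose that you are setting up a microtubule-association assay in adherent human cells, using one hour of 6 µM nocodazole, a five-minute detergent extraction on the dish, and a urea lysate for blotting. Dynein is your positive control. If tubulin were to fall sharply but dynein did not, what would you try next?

This assay also identifies its target by elimination.

| Method | Removed | Assumed left | Also left |
|---|---|---|---|
| Read subtraction | Host matches | Bacterial reads | Host repeats |
| Heating | Polymer | Silver | Borate |
| Extraction | Cytosol | Microtubules | Nuclei and other insoluble structures |

The dynein band therefore overstates microtubule-bound dynein, and could send you chasing higher doses needlessly. Unlike repeats or salt, this background also reacts to the experiment. Nocodazole raises residual dynein, dynactin, BICD2 and LIS1, probably by shifting them onto the nuclear envelope. The band shows the balance across everything retained.

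Keep the dose, since tubulin has responded, and replace the positive control with EML4 or MAP4, which should fall. Don't reuse dynein as a loading control. Next, stain the dynein subunit DYNC1LI1 in four samples: vehicle and nocodazole, each before and after extraction. Look for drug-induced staining at the nuclear rim that remains once the cytosol is gone.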